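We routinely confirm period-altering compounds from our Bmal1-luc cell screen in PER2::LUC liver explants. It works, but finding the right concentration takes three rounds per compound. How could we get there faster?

I'd replace the sequential rounds with one wide dose series. One liver gives plenty of explants, so run vehicle plus six half-log concentrations, from about 0.3 to 100 times the concentration that shifts period by an hour in your cells, stopping at the solubility limit. Use three or four similarly sized pieces per dose, spread across two mice, with matched DMSO. If recording positions are limited, four doses at fivefold spacing in duplicate will usually bracket the answer.

Your finished compounds can narrow that range. Plot the concentration giving a one-hour shift in explants against the same value in cells, on log axes and grouped by target or chemical series. If the offset is consistent, centre future series on it and drop to three or four doses. A fixed shift works better than an EC50, because period curves often hit toxicity before they plateau.

Bear in mind that you change reporter as well as tissue. Bmal1-luc is a promoter reporter, whereas PER2::LUC modifies a clock protein and may alter responses to compounds acting on PER2 turnover or its partners, such as CK1 and CRY. Try a few past hits in PER2::LUC fibroblasts in a 96-well plate. If those predict the liver doses better, make that your range-finding step. To test the reporter itself, compare them with matched wild-type fibroblasts carrying Bmal1-luc.

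For compounds that remain unexpectedly weak, suspect liver metabolism or protein binding. An effect that fades over successive cycles suggests clearance, and a microsomal stability assay can flag those compounds in advance. Matching serum or B27 between assays removes much of the binding difference. Avoid redosing by medium change, which resets the clock. If you only need confirmation in tissue, lung explants are a good fallback for rapidly cleared compounds.

Finally, set a pass rule beforehand, such as a dose-dependent shift exceeding an hour with sustained rhythms, and stop once a compound meets it.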